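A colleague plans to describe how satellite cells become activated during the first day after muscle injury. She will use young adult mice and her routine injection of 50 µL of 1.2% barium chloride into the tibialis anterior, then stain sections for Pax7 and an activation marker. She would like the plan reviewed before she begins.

Early satellite cell counts depend on the injection itself. By 18 hours, 10 µL of this solution roughly halves the detectable population, and 50 µL reduces it much further. Proliferation looks alike by day four, so a routine that serves regeneration studies can still distort activation measurements. Her plan would capture only a small share of the original cells. She should switch to 10 µL, add uninjured controls, and give absolute numbers with her percentages. Since some tissue may escape injury, she should inspect several levels and analyse spared and damaged areas separately.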